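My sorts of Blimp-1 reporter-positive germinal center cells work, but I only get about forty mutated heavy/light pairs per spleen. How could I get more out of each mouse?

First check whether your gate requires GL7, which these cells appear to lose as Blimp-1 rises. Among B220+ IgD-low Fas+ cells, keep all GL7+ reporter-positive cells and add the GL7-low or negative bright ones. Skip GL7-negative dim cells, which tend to be germline. This applies around day 10 of a primary response and the gain is uncertain, so sequence a few from each fraction.

Then compare cells sorted, pairs recovered and pairs mutated to find your bottleneck.

1. If cells are limiting, deplete IgD+ and CD3+ cells magnetically and sort the whole spleen, kept cold. Avoid CD43-based kits, which remove plasmablasts.
2. If pairing is below about half, check plate alignment, sort into lysis buffer with RNase inhibitor, freeze immediately and add lambda primers. Template switching helps when mutations disrupt primer sites.
3. If many pairs are unmutated, harvest around days 14 to 21 and gate on CD38-low Fas+ cells, checking that this keeps the bright ones.

For bigger germinal centers, try a stronger adjuvant or a boost. With thousands of cells, hashed 10x V(D)J becomes worthwhile, but plates waste fewer at your scale.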